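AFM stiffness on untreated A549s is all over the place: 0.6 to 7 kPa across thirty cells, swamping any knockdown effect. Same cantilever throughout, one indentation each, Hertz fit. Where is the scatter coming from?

My best bet is where and how deeply you indent. A549s vary severalfold anyway, and one curve per cell adds the differences between nucleus, stress fibers and thin edge. In order, I'd check these:

- Thin regions read stiff because you feel the dish. Always probe the same region, such as over the nucleus, and fit only about 10% of cell height, typically 400 to 500 nm.
- Small contact point errors shift the modulus considerably. Correct baseline tilt, inspect residuals and fit only the approach curve, using the model for your tip shape.
- Sharp tips pick out individual fibers. If you use one, a 5 to 10 µm bead on a 0.01 to 0.06 N/m cantilever will average over them.
- Cell state and conditions drift. Match confluence and temperature, skip rounded cells, hold speed near 2 µm/s and finish each dish within an hour.

Start by refitting your existing curves to a fixed depth. Then, on ten cells, take three curves at each of five central positions. Disagreement at one spot implicates measurement or fitting, differences between spots implicate location, and consistent differences between cells are biological.

For the knockdown, take per-cell medians from about 30 cells per condition on at least three days, log-transform them and compare day-matched means. Include 1 µM cytochalasin D for 30 minutes to confirm you can detect softening.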